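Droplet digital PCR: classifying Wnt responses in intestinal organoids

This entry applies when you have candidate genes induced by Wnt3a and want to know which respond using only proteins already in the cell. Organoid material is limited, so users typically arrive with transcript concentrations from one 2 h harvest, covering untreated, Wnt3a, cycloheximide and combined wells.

1. Record apparently unaffected genes as "resistant at 2 h, class unresolved." Early inhibition can vanish by then, probably through stress signaling and lost feedback repression. Precise counts and a flat drug-only control cannot reveal it.
2. Sample Wnt3a responses at 0.5, 1, 2 and 4 h, because resistance is most convincing at onset.
3. **Collect all four conditions at onset as well as later.** Start with 20 μM cycloheximide 10 minutes before stimulation, matching control exposure so that drug effects are comparable.
4. Where induction is significant, calculate inhibition from normalized copies: 1 − (combined − untreated)/(Wnt3a − untreated). Repeat with (combined − drug-only) as the numerator, flagging changed calls, to test sensitivity to an additive drug effect.
5. Score sustained inhibition below 20% from onset as immediate early, an early 20–80% as probable second phase, and over 80% without a drug-only effect as clear second phase. Recovery does not cancel an early need for protein.
6. Plot every condition over time to check for catch-up, since these conventional limits come from one unrelated cell system.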